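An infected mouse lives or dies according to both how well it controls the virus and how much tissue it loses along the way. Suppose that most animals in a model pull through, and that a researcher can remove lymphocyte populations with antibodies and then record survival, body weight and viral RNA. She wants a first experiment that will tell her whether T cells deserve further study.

Let removing CD4 cells change survival by x, and removing CD8 cells change it by y. Removing both yields x + y + z, where z reflects their interaction. If either subset becomes harmful without its partner, z can cancel two large losses. A total near zero thus leaves x and y unknown.

She should therefore run control, both single depletions and double depletion simultaneously. Because survivors may remain ill, she also needs daily weights and tissue virus after three weeks of depletion. Cancellation is absent in several models, so she must check for it across her groups.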